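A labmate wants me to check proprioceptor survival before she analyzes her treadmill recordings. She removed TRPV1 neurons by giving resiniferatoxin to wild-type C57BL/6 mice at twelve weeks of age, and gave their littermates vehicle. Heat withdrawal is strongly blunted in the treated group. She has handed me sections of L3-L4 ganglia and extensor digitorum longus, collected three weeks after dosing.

The usual first move is to count lumbar parvalbumin neurons and leg spindles, and here that is right. It falls short with Trpv1-Cre, which permanently marks some back muscle proprioceptors in the embryo. Because those differ from limb proprioceptors, I would then need thoracic ganglia, back muscle and the median motor column too.

These mice are wild types dosed as adults. The drug requires TRPV1 to be present at treatment, so embryonic expression is irrelevant. I will count parvalbumin/Runx3 neurons and innervated spindles in her sections and compare them with the vehicle group.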